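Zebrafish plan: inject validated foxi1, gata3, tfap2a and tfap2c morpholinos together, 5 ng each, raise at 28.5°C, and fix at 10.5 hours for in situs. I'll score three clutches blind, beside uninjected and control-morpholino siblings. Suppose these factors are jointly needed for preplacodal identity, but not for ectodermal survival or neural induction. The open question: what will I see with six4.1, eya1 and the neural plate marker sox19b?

Consider a cell in the nonneural ectoderm. In the late blastula, BMP normally switches on these four factors, making it competent to respond later to FGF and reduced BMP at the neural border. Your morpholinos are present before that happens and should remain effective throughout gastrulation. The cell therefore survives and receives the inducing signals, but cannot answer with a preplacodal programme. Its dorsal neighbours still experience BMP antagonism and become neural.

The risk I would weigh most is delay. Preplacodal six4.1 and eya1 appear only around the end of gastrulation, so an embryo slowed by 20 ng of morpholino could look negative just because it is young. That would probably take a lag of roughly an hour or more, which would show as an open blastopore and no tail bud. A smaller lag is more likely and would only weaken the stain. Match the control morpholino to the full 20 ng, keep time out of the incubator similar, and confirm bud to one-somite morphology at fixation.

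Nonspecific, p53-mediated death is another possibility, but it is mostly conspicuous later, during segmentation, and often affects neural tissue. It is unlikely to erase the preplacodal band by 10.5 hours while leaving an intact ectoderm and a well-stained neural plate.

I expect six4.1 and eya1 to be absent or reduced to faint patches in the horseshoe around the anterior neural plate, while both control groups show a continuous band. Score that ectodermal domain specifically, since any staining in underlying mesendoderm may persist. The sox19b domain should remain strong and may be somewhat broader, although your premise does not require expansion, and slowed convergence can also widen it. That pattern would indicate loss of preplacodal identity with neural induction preserved.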